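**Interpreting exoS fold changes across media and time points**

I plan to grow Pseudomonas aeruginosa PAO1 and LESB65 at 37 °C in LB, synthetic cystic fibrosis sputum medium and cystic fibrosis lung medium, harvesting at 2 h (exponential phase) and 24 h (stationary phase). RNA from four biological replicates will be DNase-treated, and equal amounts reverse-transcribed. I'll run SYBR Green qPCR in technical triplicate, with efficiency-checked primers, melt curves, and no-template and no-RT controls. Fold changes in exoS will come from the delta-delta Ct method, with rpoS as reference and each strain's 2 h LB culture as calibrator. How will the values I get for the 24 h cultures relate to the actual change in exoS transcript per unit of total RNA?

Delta-delta Ct works best for similar cells in a similar physiological state, because it assumes that the reference transcript stays constant. Your comparison spans exponential and stationary phase, and rpoS encodes the stationary-phase sigma factor. In P. aeruginosa its transcript, as well as its protein, rises as cultures become dense and growth slows.

What you calculate will be the true exoS fold change per unit of total RNA divided by the rpoS fold change on the same basis. Even a one-cycle shift in rpoS gives a twofold error, and a severalfold rise is a reasonable rough expectation. If rpoS rose fivefold, unchanged exoS would read as 0.2, and a real fivefold induction would read as no change. Efficiency checks, melt curves and no-RT controls would all look fine, because rpoS is being measured correctly.

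The size of the error is unlikely to be uniform. By 24 h, rpoS may have fallen from its peak, and the three media and the slower-growing LESB65 will put cultures at different points along that course. Calibrating each strain to its own 2 h LB culture removes only the baseline difference, so comparisons among the 24 h cultures could also be distorted.

Your 24 h values will therefore most likely be too low, exaggerating any fall in exoS and hiding or even reversing a rise, by a factor that varies with strain and medium. I would replace rpoS with two or three candidates, such as rpoD, proC and 16S rRNA, and keep only those whose Ct values hold steady across your conditions at equal input. Since you reverse-transcribe equal amounts of RNA, you can also estimate the change you want directly from the efficiency-corrected exoS Ct difference, ideally with an RNA spike-in to check reverse transcription. The raw rpoS Ct values will then show how large the bias would have been.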